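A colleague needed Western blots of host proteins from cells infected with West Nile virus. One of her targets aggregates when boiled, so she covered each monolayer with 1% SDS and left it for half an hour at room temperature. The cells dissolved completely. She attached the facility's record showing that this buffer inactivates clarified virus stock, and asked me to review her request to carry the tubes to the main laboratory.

The tubes should stay inside for now, because her record covers free virus and her samples are infected cells. Hantavirus shows why this matters: unheated 1% SDS works well on free particles yet can leave monolayers infectious, while gentler 0.5% NP-40 can leave nothing detectable. That evidence is narrow and settles neither detergent for West Nile virus.

I would ask her to do the following in containment.

1. Treat replicate infected monolayers with the complete buffer for the intended time, pairing her heaviest cell load with her smallest volume. This choice of test material matters most.
2. Remove the detergent with two rounds of dilution and 100-kDa ultrafiltration. Handle saline-treated infected cells identically to show that virus survives the processing.
3. Add a little virus to processed uninfected lysate, since leftover detergent could suppress growth.
4. Grow the retained material on fresh cells for at least 7–9 days, preferably passaging further, and plaque-assay the supernatants.

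She can seek biosafety approval if both controls yield virus and every treated replicate is negative.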